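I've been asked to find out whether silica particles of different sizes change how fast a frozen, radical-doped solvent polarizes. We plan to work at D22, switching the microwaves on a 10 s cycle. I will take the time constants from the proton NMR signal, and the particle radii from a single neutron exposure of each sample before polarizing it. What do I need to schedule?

A cycled blank would matter if I were extracting tiny oscillations from neutron frames, since this detector can modulate leaked beam by nearly a part in a thousand, even after the cycle mean is removed. But my rates come entirely from NMR, and nothing time-dependent that I need goes through the neutron detector. I'll fit the NMR build-up curves, reduce the static scattering with the usual transmission, cell and solvent corrections, and plot time constant against fitted radius. I will book the ordinary backgrounds and no cycled blank.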